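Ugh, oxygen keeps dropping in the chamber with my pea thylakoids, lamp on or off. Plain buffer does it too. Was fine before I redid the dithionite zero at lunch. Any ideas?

It's almost certainly leftover dithionite, which hides around the plunger, O-ring and stir bar and keeps consuming oxygen. Since plain buffer does it too, your thylakoids aren't the cause.

Take out the plunger and flea and rinse them separately, flushing the capillary. Wash the chamber eight to ten times with distilled water, keeping the tip off the membrane, then stir aerated water in it for ten minutes. Replace any buffer, tips or syringes that could have touched the dithionite. Now try fresh air-saturated buffer at chamber temperature. If the slope shrinks with each refill, just keep rinsing.

If it doesn't improve, dithionite may have got under the membrane, or the membrane was nicked during cleaning. Strip the electrode, rinse it, polish the silver if it's blackened, and rebuild with fresh KCl, spacer and membrane. Allow about half an hour for it to settle. Before stripping it, though, check that the flea spins steadily and the bath is still circulating, since either can cause drift.

Once the trace is nearly flat (the electrode uses a little oxygen itself), recalibrate, and repeat any runs since lunch. Keep the thylakoids concentrated, dark and on ice meanwhile, and recheck a morning control because they lose activity over hours. Next time, zeroing with nitrogen avoids the residue altogether.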